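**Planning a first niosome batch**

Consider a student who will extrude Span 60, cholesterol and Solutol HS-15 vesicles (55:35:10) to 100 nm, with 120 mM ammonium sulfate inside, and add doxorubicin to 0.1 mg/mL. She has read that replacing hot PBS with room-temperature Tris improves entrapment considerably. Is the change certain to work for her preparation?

Entrapment figures come from spinning down the vesicles and counting whatever leaves the supernatant, including bound or precipitated drug. By this measure, unextruded 45:45:10 vesicles take up about twice as much in pH 9 Tris as in PBS at room temperature, although much of that uptake needs no gradient. Heating to 60 °C roughly halves the Tris value.

These effects probably extend to her extruded 55:35:10 vesicles, but that is short of a guarantee. She should load for an hour in room-temperature Tris at pH 9, plan on roughly 55–70%, and measure what her batch achieves.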